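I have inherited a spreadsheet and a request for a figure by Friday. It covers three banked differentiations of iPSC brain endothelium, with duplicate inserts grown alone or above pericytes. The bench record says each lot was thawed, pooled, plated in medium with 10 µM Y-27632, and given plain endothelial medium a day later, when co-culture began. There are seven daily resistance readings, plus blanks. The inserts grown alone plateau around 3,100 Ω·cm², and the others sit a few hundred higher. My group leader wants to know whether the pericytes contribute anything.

My default is to subtract the monoculture from the co-culture and credit pericytes with the difference, which misleads if plating has left the monoculture weak. That can happen when these cells go onto filters without ROCK inhibitor: resistance may halve, and recovery then looks like induction. But the record shows that all these inserts had the inhibitor for their first day, and their plateau is high. The default is sound here.

I will convert the raw ohms using (sample − blank) × membrane area and average each pair of inserts. Then I will take the difference between conditions within each lot, so my sample size is three. One panel will show absolute peaks, and the other will show the week's readings as fractions of each lot's monoculture maximum.

If the advantage holds across lots, I will describe it as a modest improvement in paracellular tightness and give its uncertainty. If it varies widely, I will say that three lots cannot settle so small an effect. I do not need extra plating controls to make this figure.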